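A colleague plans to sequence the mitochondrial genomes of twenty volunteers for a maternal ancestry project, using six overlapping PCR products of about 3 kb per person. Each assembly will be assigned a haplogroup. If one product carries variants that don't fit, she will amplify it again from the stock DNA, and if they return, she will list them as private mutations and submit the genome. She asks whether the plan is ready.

The rule for accepting a genome needs changing. A misfit product is usually the faulty one, but it can be the only product from the right volunteer. In that case its variants return on every repeat, while the five untested products represent different DNA and give the wrong haplogroup. Alongside the entire misfit product and a blank, she should amplify from stock a segment of the other five that carries their lineage markers. If those fresh reads contradict her assembly, she should resequence the whole genome before assigning a haplogroup.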